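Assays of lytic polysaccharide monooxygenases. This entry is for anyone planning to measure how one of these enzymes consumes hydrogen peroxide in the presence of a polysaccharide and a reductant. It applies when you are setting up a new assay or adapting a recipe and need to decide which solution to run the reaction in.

Buffers are usually approved on initial rate, which misses slow reduction and early inactivation. At pH 7.0, phosphate slows fungal NcAA9C's reduction about tenfold and shortens its life on xyloglucan without changing that rate. Bacterial SmAA10A is little affected.

1. Compare candidates with MOPS at matched pH, because sensitivity differs between enzymes.
2. Measure reduction by anaerobic stopped-flow fluorescence, because turnover masks it.
3. Record initial rates and complete curves, adding fresh enzyme at early plateaus, because a restart identifies inactivation.
4. Use MOPS until your candidate matches it on all three readouts.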